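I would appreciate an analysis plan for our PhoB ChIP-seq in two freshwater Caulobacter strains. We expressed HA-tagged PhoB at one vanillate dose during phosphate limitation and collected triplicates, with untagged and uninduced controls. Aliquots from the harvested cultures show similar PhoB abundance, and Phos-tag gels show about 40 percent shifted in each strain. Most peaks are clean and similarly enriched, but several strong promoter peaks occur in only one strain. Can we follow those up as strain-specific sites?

Yes, go ahead with the data you have. A single dose becomes misleading when binding depends on phosphorylation and the strains phosphorylate the regulator to different extents, so that equal protein conceals unequal activity. Your harvested cultures match in both abundance and phosphorylated fraction, so there is no reason to add a second dose.

1. Call peaks against your controls with the same criteria in both strains, for example enrichment above four and an irreproducible discovery rate below 0.05.
2. Align the genomes and compare enrichment at corresponding sites.
3. Revisit each unmatched peak at a looser enrichment cutoff, so that a near miss is not scored as an absence.
4. For those remaining, check read coverage and look for missing genes or altered promoters.
5. Compare the candidates with phoB mutant expression data before describing them as directly regulated.

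Reports on how strongly phosphorylation shapes peak lists are mixed, so use step 2 as your own check. Shared sites should lie near the diagonal of an enrichment plot, as your description suggests they will.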